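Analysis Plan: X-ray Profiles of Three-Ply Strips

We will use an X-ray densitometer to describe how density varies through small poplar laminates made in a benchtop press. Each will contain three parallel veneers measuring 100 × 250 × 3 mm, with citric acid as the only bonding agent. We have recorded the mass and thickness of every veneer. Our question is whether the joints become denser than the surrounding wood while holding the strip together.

The profiles require intact joints, so every joint will pair an acid-treated surface with an untreated one. Coating all mating surfaces would look neatly symmetrical, but it risks severe delamination, leaving us to scan gaps. The acid esterifies hydroxyl groups in lignin and carbohydrates, making the wood itself the adhesive, and the plies must touch closely.

1. We will select smooth, low-density veneers for even uptake and prepare 50% citric acid in water.
2. We will calculate grams of solution per joint as 134 times the area in square metres. For 0.025 m², this is 3.35 g.
3. That entire amount will be sprayed onto the upper face of the bottom ply, and the same onto the upper face of the middle ply. The other four faces will be protected.
4. We will label the treated faces and dry the veneers at 60 °C for six hours.
5. A second person will confirm that both labels face upward before the bare top ply goes on.
6. Pressing at 180 °C will begin with 5 minutes at 1.5 MPa, continue with 10 minutes at 3.0 MPa, and end with 2.5 minutes each at 1.5 and 0.5 MPa.
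7. We will inspect cut edges, record every separation and test companion pieces against the dry shear minimum of 1 N/mm².
8. We will scan through the thickness and compare each joint with the adjacent ply centres. Peaks around 1,000 kg/m³ are plausible, but will not replace the strength test.

The settings are an unoptimised starting point intended for five plies. Evidence against treating both surfaces is only qualitative, and the cause is unknown. We will therefore include replicate strips with half the dose on each mating face and with the full dose on each, processed identically. Comparing the half-dose strips with our standard strips tests placement, while comparing the two double-coated sets tests quantity.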